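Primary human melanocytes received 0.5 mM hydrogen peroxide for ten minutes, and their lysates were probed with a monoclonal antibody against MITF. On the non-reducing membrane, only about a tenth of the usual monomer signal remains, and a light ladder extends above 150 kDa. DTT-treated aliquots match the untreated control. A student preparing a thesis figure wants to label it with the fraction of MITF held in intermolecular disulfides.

Divide the MITF into visible monomer V, antibody-invisible monomer H and complexed protein X, with V + H + X = 1. Take untreated MITF to be entirely V.

The non-reducing blot gives V ≈ 0.1, hence H + X ≈ 0.9. The reduced aliquot merely confirms the total. The ladder's brightness depends on unknown antibody recognition. Nothing yet fixes X, and most MITF could be H.

H and X differ in mobility until reduced, so electrophoresis must come first. Treat cells with 100 mM N-ethylmaleimide for five minutes, lyse, and run a non-reducing lane. Excise it, incubate in 500 mM DTT at 65 °C for 15 minutes, lay it across a second gel, run under reducing buffer and blot. Titrate DTT to confirm that recovery has plateaued.

On this diagonal gel, V and H form one diagonal spot, D. Released X forms spots level with it, totalling C. With unsaturated signals,

X ≈ C/(C + D), and H ≈ 0.9 − X.

Label X as approximate, since large complexes may be undercounted. Masking rests on qualitative evidence, with no modification identified; a strong D would support it in these cells.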